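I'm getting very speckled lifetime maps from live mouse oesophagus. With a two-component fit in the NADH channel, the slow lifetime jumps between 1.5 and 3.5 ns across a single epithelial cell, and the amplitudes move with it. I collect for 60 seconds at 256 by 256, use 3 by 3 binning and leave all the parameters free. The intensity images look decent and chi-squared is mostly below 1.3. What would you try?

You most likely have too few photons for a free two-component fit. Lifetimes and amplitudes then trade off against each other, and chi-squared still looks fine because many solutions fit a noisy decay.

Check the total counts per binned decay, aiming for roughly 5,000 to 10,000. Then pool the cytoplasm of each of several cells and fit those decays. If they agree, the speckle is fitting noise.

For maps, go to 5 by 5 or 7 by 7 binning, fix the instrument response shift from a bright region, and fix the background from a measured baseline. If necessary, fix the fast lifetime at the pooled value, probably near 0.4 ns. Display mean lifetime, which is much steadier than the slow component.

If pooled fits still vary, check for breathing motion and peristalsis by saving short frames, then discard the distorted ones and register the rest. Also check your depth, since mouse oesophagus is keratinised and keratin adds long-lived fluorescence. A quick z-stack will help you choose a plane beneath that layer and above the collagen. The living cells there also contain keratin, which can pass for bound NADH, so excite at 720 to 750 nm to reduce its share of the signal.

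Next session, try 128 by 128 over the same field for 120 seconds, giving eight times the photons per pixel at the same power. If counts remain low, use per-cell fits or phasor analysis.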